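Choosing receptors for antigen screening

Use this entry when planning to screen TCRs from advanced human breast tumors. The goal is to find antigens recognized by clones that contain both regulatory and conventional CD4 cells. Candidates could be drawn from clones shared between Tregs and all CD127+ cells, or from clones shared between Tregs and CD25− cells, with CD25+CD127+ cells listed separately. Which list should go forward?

Use the second list.

1. Keep CD25+CD127+ cells separate. They can resemble activated Tregs and share their clones, so pooling can add candidates with no detected CD25− member.
2. Compare FOXP3, CCR8 and CTLA4 across all three populations within each tumor. This checks resemblance, though it cannot establish origin.
3. Calculate Treg–Tconv overlap with double positives separate, then pooled into Tconv. A clear change reveals dependence on the gate.
4. Screen clones found in both Tregs and CD25− cells. Accept double positives as conventional only if they match that tumor's CD25− cells.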